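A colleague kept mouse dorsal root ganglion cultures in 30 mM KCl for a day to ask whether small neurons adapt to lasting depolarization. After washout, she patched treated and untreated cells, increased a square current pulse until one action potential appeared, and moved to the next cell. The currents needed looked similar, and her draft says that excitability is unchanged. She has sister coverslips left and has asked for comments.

The conclusion is premature. A sudden pulse can trigger one spike before sodium channels inactivate, even in a weakened neuron. Ramps allow inactivation, which is probably why they expose the loss.

On the remaining coverslips, give every cell both shapes. Use 1 s ramps, increasing the peak by 10 pA until firing is reliable or you reach 1 nA. Compare ramp rheobase and the fraction responding. Keep cells that fire only to steps, censored at 1 nA. Also count spikes during steps at one through four times step rheobase.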